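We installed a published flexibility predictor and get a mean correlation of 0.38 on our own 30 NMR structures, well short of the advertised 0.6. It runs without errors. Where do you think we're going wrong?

My best bet is that you're scoring it differently from the authors. Run a few of their test proteins first, comparing both raw predictions and correlations.

- If predictions match but correlations don't, copy their target, superposition, smoothing and averaging. Check the termini especially, because including floppy tails can raise correlations considerably.
- If both match, your proteins are probably harder, or their benchmark was optimistic. Plot the individual correlations, looking for rigid proteins or badly superposed domains, and bootstrap the mean to see how uncertain it is.
- If predictions differ, check the model weights, alignment database and residue numbering.

If everything checks out, 0.38 may be its real performance on your set. Finding loops alone might score that well, so check that it beats ranking predicted coil above strand above helix, using a paired test on per-protein Spearman correlations. Also try AlphaFold pLDDT on the same proteins, treating low confidence as flexible, before committing to the predictor.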